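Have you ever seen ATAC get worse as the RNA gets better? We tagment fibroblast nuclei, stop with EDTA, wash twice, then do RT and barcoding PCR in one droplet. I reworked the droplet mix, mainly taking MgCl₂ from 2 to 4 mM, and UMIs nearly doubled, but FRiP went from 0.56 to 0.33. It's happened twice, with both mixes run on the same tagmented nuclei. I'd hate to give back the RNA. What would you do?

I'd keep the 4 mM and add 1 µM unamplifiable duplex decoy DNA and 0.5 µM 3′-blocked oligo complementary to the Tn5 adapter, both final in the droplet. My best bet is that leftover Tn5 is cutting newly exposed DNA during the warm RT step. EDTA only pauses it, washes leave some behind, and magnesium restarts it. The decoy should soak it up while the blocker stops free adapters priming. Less likely, the new mix promotes mispriming or lets cDNA into the ATAC library.

Check your existing off-peak reads first. An even genomic spread suggests renewed tagmentation, exons and splice junctions suggest cDNA, and recurrent pileups suggest mispriming. Then split one batch of nuclei:

- Run both current mixes, plus the new mix at 2 mM, since magnesium wasn't your only change.
- Run the new mix with decoy, blocker and both. Aim for nearly your old FRiP with your new UMIs, and check that the blocker doesn't inhibit barcoding.
- Run the new mix without reverse transcriptase. If FRiP recovers, suspect cDNA and separate the libraries with a biotinylated RT primer.

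If the additives fall short, strip the Tn5. Try 0.02 to 0.1% SDS briefly, quench with excess Triton X-100 and wash, adding RNase inhibitor. Check nuclear integrity, as you may need light fixation.

For mispriming, raise the annealing temperature by 2 to 3°C. If stripping costs you RNA, fall back on titrating 2.5, 3 and 3.5 mM. Because dNTPs bind magnesium, retitrate if you change them.

Compare unique fragments in peaks per cell at equal depth too. If clustering holds and deeper sequencing recovers those counts, the lower FRiP may be tolerable.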